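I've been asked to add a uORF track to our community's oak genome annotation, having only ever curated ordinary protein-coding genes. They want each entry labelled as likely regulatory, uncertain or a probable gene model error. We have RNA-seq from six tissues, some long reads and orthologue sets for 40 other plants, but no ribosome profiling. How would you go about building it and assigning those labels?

I'd establish reliable leaders first, then label mainly on conservation, stating that translation is predicted.

1. Rebuild leaders with StringTie using both read types, favouring 5' ends supported by several reads.

2. Call AUG-initiated ORFs of at least ten codons, recording isoform, start context and CDS overlap. Admit shorter or non-AUG ones when conserved.

3. Align them with orthologous leaders, scoring peptide conservation, Ka/Ks and start position. Treat missing leaders as missing data. Record the fraction of matching RefSeq transcripts (at least ten) with the ORF fused to the CDS.

4. Label an entry likely regulatory when transcripts support a separate ORF and its peptide or position is conserved, say in five species across three orders. Use under 30% fused as a rough starting cutoff.

5. Use probable gene model error when reads contradict the leader or consistently join the ORF to the CDS, or most orthologues carry it within their main protein. Low Ka/Ks fits both classes, and splice variants can leave real regulators fused in about a quarter of transcripts, even across distant lineages.

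6. Leave everything else uncertain, which will be most entries. Include new candidates just under the fusion cutoff, flagged for reporter testing, since they could be regulators or protein fragments.

Before release, tune the thresholds to keep known families such as SAMDC, SAC51 and the S1 bZIPs, and inspect about 30 entries per label. If few orthologues have leaders, add transcriptomes from other Fagales and neighbouring orders.

Publish a separate GFF3 with the evidence in the attributes, so that pipelines don't mistake uORFs for main CDSs and labels can be upgraded when footprints arrive.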